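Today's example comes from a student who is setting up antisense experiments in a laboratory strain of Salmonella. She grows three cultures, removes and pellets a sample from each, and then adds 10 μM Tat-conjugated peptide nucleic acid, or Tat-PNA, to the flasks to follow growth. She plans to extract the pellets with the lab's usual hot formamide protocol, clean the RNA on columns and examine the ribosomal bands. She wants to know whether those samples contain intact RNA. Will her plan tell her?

Yes, it will. You may have paused at hearing Tat-PNA and hot formamide together. When cells have been exposed to that conjugate, formamide extraction can give 23S and 16S bands at the wrong apparent size, even after a column. Free Tat won't warn you about it, which is why we validate an extraction on cells that received the whole conjugate, using mild lysozyme lysis for comparison.

But listen to the order of events. She took her samples, and then she dosed the flasks. The cells in those pellets never met Tat-PNA. They are ordinary untreated bacteria, and she has no reason to change the lysis or to run two methods side by side.

So she proceeds as usual. She resuspends each pellet in the lab's formamide extraction solution and heats it for the time her protocol specifies. She spins down the debris and moves the supernatant to a clean tube. Next she adds binding buffer and ethanol according to her cleanup instructions, loads the column, washes it and elutes in RNase-free water. She measures the concentrations and denatures the same amount of each sample, somewhere from 60 to 100 nanograms. Finally, she runs them beside a ladder on a 6% polyacrylamide gel containing 7 M urea and stains with SYBR Gold.

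She reads that gel in the ordinary way, too. Sharp ribosomal bands in the pattern normal for her strain mean that the RNA is in good condition. If those bands have faded into a long smear, she should suspect degradation and look at her handling.

Should she later want RNA from the dosed flasks, she will need to check her extraction on those cells. For the three pellets she has now, the routine protocol answers her question.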